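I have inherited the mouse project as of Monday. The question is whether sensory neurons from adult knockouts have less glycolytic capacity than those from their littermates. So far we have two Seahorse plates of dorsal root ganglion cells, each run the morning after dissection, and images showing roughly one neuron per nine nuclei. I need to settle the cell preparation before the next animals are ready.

Those counts tempt me to purify, but I could lose the large neurons. In overnight adult rat cultures, the small non-neuronal cells can add very little to either acidification or respiration. Mice need their own check.

For each genotype, I'll rinse the loosely attached neurons off uncoated sister wells soon after seeding, assay everything next morning, and stain to confirm that the other cells stayed. For each readout, their share is the rinsed/mixed rate ratio multiplied by the mixed/rinsed ratio of non-neuronal counts. If that cannot explain a genotype difference, I'll skip purification.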